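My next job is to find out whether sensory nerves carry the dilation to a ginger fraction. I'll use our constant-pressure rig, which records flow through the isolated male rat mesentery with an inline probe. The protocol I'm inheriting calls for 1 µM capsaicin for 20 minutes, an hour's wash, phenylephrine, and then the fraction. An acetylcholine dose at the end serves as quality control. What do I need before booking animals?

I should book extra capsaicin and time-matched vehicle beds to test nitric oxide (NO) by itself. Recording flow doesn't change what capsaicin does to this tissue. It releases CGRP from sensory nerves, and acetylcholine-evoked NO is almost gone an hour later. A prostanoid compensates, so my quality control could pass while an NO-dependent ginger response disappears.

I'll start 10 µM indomethacin 15 minutes ahead and keep it running to remove that prostanoid. I'll constrict with 70 mM KCl, swapped for equimolar sodium, to exclude hyperpolarization. At the time ginger would go in, I'll give 100 nM acetylcholine for one minute. Since my pressure is fixed, I'll calculate resistance as pressure divided by flow, and express relaxation as a percentage of the KCl-induced resistance rise.

Matching responses let me continue as planned. A smaller response after capsaicin, with normal relaxation to the NO donor SNAP (300 nM, two minutes), means impaired endothelium. For that outcome, I'll reserve phenol-denervated and sham rats, so that any neural claim has evidence obtained without capsaicin.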